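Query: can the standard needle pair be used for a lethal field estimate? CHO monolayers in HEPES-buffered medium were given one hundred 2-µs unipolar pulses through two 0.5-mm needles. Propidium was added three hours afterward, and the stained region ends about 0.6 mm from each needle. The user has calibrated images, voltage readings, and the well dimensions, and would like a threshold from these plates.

Yes, analyze the plates you have. A thin cathode becomes a concern with lethal trains of pulses lasting roughly 100 µs or longer, when bubbles can cover it and distort the field. Your pulses last 2 µs, well within the range of 10 µs or less where matching 0.5-mm needles are suitable. The three-hour stain also precedes the overnight repopulation that can shrink lesions.

Compute the field for your needles, well, and medium depth at 1 V, sampling about 5 µm above the plastic. Find the distance from the anode center to the stained edge, perpendicular to the needle-to-needle line. Multiply the field per volt at that position by the voltage delivered. Quote the result for this pulse duration, count, and repetition rate.

Agreement between labs is uneven, so make the routine checks on your own setup. A different voltage should shift the edge without changing the threshold, and a thermochromic sheet will reveal heating. If this line is new to you, confirm when lesion size peaks using separate wells.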